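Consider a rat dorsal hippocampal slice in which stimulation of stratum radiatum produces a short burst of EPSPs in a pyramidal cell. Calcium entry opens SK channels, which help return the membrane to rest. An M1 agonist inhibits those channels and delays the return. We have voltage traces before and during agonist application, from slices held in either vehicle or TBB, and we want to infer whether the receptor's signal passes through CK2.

Most people would first calculate R = τ_agonist/τ_baseline and read R near 1 in TBB as blockade. However, decay depends on NMDA receptors and other conductances as well as SK. TBB can slow it even when SK is blocked. If τ_baseline is already near its ceiling, R approaches 1 whether or not the receptor still works, and the ratio discards the baseline that would tell us so.

We therefore need a quantity from which SK can be separated. At a fixed voltage, currents add. With 1 μM TTX and 10 μM XE-991 present, step from −50 to +10 mV for 100 ms and back. The tail contains SK current S plus a remainder B, assumed stable. If the agonist leaves a fraction F of S, and 100 nM apamin then removes it all:

I_baseline = S + B

I_agonist = F × S + B

I_apamin = B

Solving gives F = (I_agonist − I_apamin)/(I_baseline − I_apamin).

If CK2 is required, TBB shifts F from its vehicle value toward 1. An unchanged F argues against that, although partial or spine-specific contributions remain possible. Laboratories have reached differing results, so test the premise by washing TBB onto cells already in apamin and watching raw decay.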